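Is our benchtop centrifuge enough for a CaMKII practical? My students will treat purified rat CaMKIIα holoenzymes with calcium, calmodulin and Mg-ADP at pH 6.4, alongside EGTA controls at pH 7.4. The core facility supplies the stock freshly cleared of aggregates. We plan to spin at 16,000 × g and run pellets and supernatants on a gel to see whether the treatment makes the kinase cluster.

Spin equal volumes of treated and control reactions at 16,000 × g, just as you planned. That force becomes inadequate with the β isoform, whose clusters largely remain suspended, probably because they are smaller or less dense, and call for 100,000 × g. Your students have α, whose clusters pellet in a benchtop machine while free holoenzymes stay in solution. Have them divide the pellet signal by the sum of pellet and supernatant signals for each tube. A reproducibly higher fraction after treatment shows induced clustering.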